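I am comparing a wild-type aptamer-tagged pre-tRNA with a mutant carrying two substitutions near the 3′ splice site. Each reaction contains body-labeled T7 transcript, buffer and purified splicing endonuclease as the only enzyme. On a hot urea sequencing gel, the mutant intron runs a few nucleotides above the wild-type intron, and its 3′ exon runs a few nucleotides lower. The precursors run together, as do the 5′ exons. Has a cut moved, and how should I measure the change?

Yes, the pattern points to a displaced 3′ cut, and you can size the fragments in the ordinary way. Mobility becomes a poor guide once an intron has been ligated into a small circle, which can hold structure in urea and shift after a few substitutions. Your reactions contain no ligase, so the products are linear, and on a hot sequencing gel their migration should follow length.

1. List the fragment lengths expected from normal cleavage. The two exons and the intron must add up to the precursor.
2. Heat the samples in formamide loading buffer and run them side by side. Include each transcript without enzyme, so that you can exclude bands caused by degradation.
3. Run linear RNA markers, plot the logarithm of length against migration over the relevant range, and interpolate your fragment sizes. The intron should gain what the 3′ exon loses. This balance is your strongest check.
4. To locate the exact bond, cleave precursor labeled at its 3′ end and run it beside alkaline hydrolysis and RNase T1 ladders of the same RNA. Use transcripts with uniform 3′ ends to keep the bands sharp. The labeled fragments all carry 5′ hydroxyls, so you can compare them directly.
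5. Measure efficiency with a separate time course of the body-labeled substrates. In each lane, divide the summed product signal by product plus remaining precursor signal. Keep enzyme and substrate concentrations equal between constructs, and repeat with independent reactions.

If the sizes balance and the ladder agrees, report that the substitutions move the 3′ cut into the exon by the measured number of nucleotides, with no detected change at the 5′ site. State that this applies to the purified enzyme under your conditions. There is no ligated junction to sequence here, and fragment mapping answers your question.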